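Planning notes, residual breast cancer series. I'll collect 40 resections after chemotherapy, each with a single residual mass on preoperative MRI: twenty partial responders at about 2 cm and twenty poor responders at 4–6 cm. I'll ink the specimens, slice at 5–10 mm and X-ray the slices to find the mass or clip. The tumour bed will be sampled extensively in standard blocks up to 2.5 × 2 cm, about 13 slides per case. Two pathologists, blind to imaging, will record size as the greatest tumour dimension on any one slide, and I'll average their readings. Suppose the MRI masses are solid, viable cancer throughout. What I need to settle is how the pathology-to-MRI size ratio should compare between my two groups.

If each mass is solid, viable cancer, its true size should be close to its MRI size, suggesting a ratio near 1 in both groups. The recorded size, however, is the greatest dimension on one slide, and that cannot exceed the tissue in the block. A 2.5 × 2 cm block allows 2.5 cm along its long side, or about 3.2 cm diagonally.

A 2 cm mass can fit in one block. A 4–6 cm mass must be divided among several, each showing only a fragment. Thirteen slides may sample it thoroughly, but the measurement never adds the pieces together, and averaging two pathologists retains the same ceiling. This error amounts to centimetres and falls almost entirely on the poor responders.

Processing shrinkage and slicing away from the longest axis also reduce size, perhaps by roughly 10–20%. These affect both groups and are too small to explain the difference expected here.

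The ratio should therefore be roughly 0.8–1.0 in partial responders but only about 0.4–0.6 in poor responders, whose readings will cluster near 2.5 cm. Even perfect diagonal measurements would give only 0.8 at 4 cm and 0.53 at 6 cm. MRI would appear to overestimate disease in poor responders despite being correct. To avoid this, blocks should be mapped onto the slice radiographs or photographs and tumour extent reconstructed across blocks and slices, or large-format sections used. Measured that way, both groups should have similar ratios near 1.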